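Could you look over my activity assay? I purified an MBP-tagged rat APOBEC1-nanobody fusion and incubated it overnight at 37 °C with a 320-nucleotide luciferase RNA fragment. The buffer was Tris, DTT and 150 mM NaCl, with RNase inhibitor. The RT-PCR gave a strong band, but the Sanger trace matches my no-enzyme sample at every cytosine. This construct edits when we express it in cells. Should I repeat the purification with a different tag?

Mimicking cellular salt is customary, but it can make good purified APOBEC1 fusion look dead. Even 75 mM NaCl can erase the Sanger signal, as can cooling to 25 °C.

Keep your preparation. Repeat at about 20 mM final NaCl, including salt from the protein stock, with 1.2 µM enzyme and 0.1 µM RNA for 16 hours at 37 °C. Expect only about a quarter conversion at good sites. Save cold saline for holding editing off during targeting.

Not every lab sees this sensitivity, so check 50, 75 and 150 mM alongside.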